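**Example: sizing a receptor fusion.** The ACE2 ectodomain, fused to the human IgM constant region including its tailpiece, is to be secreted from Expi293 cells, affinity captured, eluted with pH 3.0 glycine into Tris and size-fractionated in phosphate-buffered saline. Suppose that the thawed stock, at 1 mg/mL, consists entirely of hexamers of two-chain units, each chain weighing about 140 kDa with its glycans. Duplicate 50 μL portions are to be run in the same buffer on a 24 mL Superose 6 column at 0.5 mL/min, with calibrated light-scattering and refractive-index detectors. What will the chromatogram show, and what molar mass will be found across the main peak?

Each hexamer contains twelve chains, so its expected mass is 12 × 140 kDa, or 1.68 MDa. This lies within the fractionation range of Superose 6, and 50 μg of so large a protein gives ample scattering signal.

Dilution deserves consideration, because the column will lower the concentration roughly twentyfold, to a few tens of nanomolar hexamer. A weak, reversible assembly could dissociate under those conditions, but it would have to do so appreciably within about twenty minutes. IgM units are joined by disulfide bonds, notably through the tailpiece cysteines, and the buffer contains no reductant, so dilution should not release them. Further association is also unlikely, since the stock is entirely hexameric at a higher concentration in the same buffer.

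Glycans lower the refractive-index increment slightly. Using a protein-only value would shift the calculated mass by several percent, too little to resemble the 17% loss of one unit, and a composition-weighted value corrects this.

Both runs should therefore show one main peak, early but after the void, at roughly 9–12 mL (18–24 minutes), with no appreciable 280 kDa peak. The molar mass should be essentially flat across it at about 1.7 MDa, including glycans.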